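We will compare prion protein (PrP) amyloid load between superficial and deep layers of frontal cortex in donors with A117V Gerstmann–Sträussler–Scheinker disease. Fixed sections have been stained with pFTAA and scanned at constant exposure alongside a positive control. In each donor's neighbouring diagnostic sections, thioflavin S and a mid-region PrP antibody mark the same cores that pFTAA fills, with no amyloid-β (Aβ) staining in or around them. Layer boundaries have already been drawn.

We will threshold the pFTAA images in the usual way. Oligothiophene area becomes misleading when the dye misses cores and labels surrounding material, as can happen in F198S cerebellum, where the rim is probably Aβ. In this A117V cortex, pFTAA already coincides with independently identified PrP amyloid, and there is no Aβ rim to count. No change of dye or additional pilot is needed.

An analyst will set one threshold rule using background regions and the run control, then apply it to every scan. Folds, tears and obvious autofluorescent artefacts will be excluded. The remaining positive objects will be taken as cores.

For each depth band, load will be 100 × core area / sampled tissue area. Areas will be summed across fields within each donor before division. We will subtract the superficial value from the deep value for each person and report the mean paired difference with its confidence interval, treating the donor as the unit of analysis. Total PrP-immunopositive area, which also covers diffuse deposits, will be a separate descriptive outcome.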